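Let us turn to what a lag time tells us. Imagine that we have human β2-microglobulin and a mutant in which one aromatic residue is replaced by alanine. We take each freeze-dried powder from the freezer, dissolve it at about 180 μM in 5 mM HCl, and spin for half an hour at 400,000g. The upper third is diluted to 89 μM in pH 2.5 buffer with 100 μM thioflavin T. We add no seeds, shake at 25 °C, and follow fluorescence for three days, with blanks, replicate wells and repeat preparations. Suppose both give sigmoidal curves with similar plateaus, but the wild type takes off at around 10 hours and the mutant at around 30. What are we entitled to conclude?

My first thought is that freeze-drying could leave aggregates, and a wild-type powder carrying more of them would take off sooner. But dilute acid at low salt favours dissociation, and half an hour at 400,000g clears fibrils and large oligomers, especially from the upper third. Small oligomers could remain, but they would have to be persistent, potent seeds and consistently more abundant in one protein across repeat preparations. With a reproducible 20-hour gap, I find that unlikely.

Could the mutant simply bind the dye less well? That would mainly change the amplitude. Similar plateaus and complete sigmoidal curves give me no reason to suspect 20 hours of hidden growth.

I then ask what the lag contains. Under shaking, it reflects primary nucleation, elongation and the multiplication of fibrils by fragmentation or secondary nucleation, so slowing any of these can lengthen it.

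I conclude that the substitution slows spontaneous fibril formation under these conditions, roughly tripling the lag, while leaving the protein able to form thioflavin-positive aggregates. The native side chain therefore favours assembly relative to alanine. I cannot say that nucleation specifically is three times slower; seeded growth measurements would help identify the affected step.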